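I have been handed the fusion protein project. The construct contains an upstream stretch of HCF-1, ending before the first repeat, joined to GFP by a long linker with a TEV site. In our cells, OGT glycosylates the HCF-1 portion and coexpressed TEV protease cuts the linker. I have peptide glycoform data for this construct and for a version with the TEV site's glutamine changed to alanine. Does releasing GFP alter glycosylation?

Can I trust the point mutant? I would worry if one enzyme did both jobs, since an uncleavable site could hold it away from the residues it modifies. That would call for a docking mutant and a site deletion.

Here, though, TEV does the cutting, and there is no HCF-1 repeat for OGT to stall on. The ordinary control is appropriate. I will confirm that it stays intact, divide each glycoform's signal by the peptide total, including the unmodified form, and compare the two constructs across replicates.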